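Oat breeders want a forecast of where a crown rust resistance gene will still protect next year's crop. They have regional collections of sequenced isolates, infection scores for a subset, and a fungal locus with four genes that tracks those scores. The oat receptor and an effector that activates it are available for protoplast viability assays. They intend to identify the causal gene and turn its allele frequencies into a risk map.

The forecast depends on counting the right allele, so consider what produces an infection score. Resistance requires both a recognised effector and an unsuppressed response. Infection can therefore follow from losing the effector or carrying an active suppressor. An effector shared by all isolates gives no association signal, which means the locus may encode only the suppressor.

These explanations require different wells, and both belong in the first experiment. Recognition predicts that receptor plus the blocked isolate's allele kills. Suppression predicts that all such pairs survive, but that the colonising allele reduces death caused by receptor plus effector.

Measure receptor alone as B, confirm a lower signal D with effector added, and add each candidate allele to that combination to obtain S. Keep effector dose and total DNA equal. The share of lost signal recovered in each preparation is (S − D)/(B − D). Require rescue specific to the colonising allele, with no baseline shift or receptor-free effect.

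If that allele predicts the scored infections, map its frequency as risk. Show unassayed variants as unknown.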